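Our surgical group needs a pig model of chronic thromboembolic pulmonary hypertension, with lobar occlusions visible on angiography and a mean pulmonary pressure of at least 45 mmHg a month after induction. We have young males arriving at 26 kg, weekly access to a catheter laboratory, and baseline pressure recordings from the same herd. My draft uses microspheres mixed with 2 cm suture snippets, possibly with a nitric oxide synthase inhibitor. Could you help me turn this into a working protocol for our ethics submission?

Change the embolic material to 15 cm strands of sterile size 0 silk. Your mixture is likely to lodge peripherally and give mild hypertension while still endangering the right ventricle. Long strands stay in the main and lobar arteries as fibrin-coated plugs, probably because they tangle. Extra snippets are no dependable substitute, and you can drop both the spheres and the inhibitor.

1. Cut 30 strands for each session, expecting to use 15–30.
2. Ventilate the anesthetized pig on room air at normocapnia, so that vascular tone does not mislead you. Monitor systemic pressure and cardiac output.
3. Advance a long 6 Fr sheath into the left pulmonary artery. Swap its valve for a Y-connector and pass a thin catheter to record pressure during delivery.
4. Put one strand in a 10 mL syringe of saline and flush hard. Continue singly, allowing about an hour and 150 mL of saline.
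5. Stop when mean pulmonary artery pressure (mPAP) exceeds 40 mmHg. In any session, stop earlier for falling output, mean systemic pressure below 60 mmHg or complete angiographic occlusion.
6. A week later, treat the right side beyond the early cranial lobe branch, leaving it open for redirected flow. Stop above 45 mmHg.
7. After another week, treat the left again, stopping above 50 mmHg.
8. Reassess four weeks later alongside shams. Expect mPAP around 50 mmHg. Because wedge readings may be unreliable, calculate resistance as (mPAP − left ventricular end-diastolic pressure) / cardiac output, anticipating roughly 10 Wood units.
9. Verify the plugs by angiography and necropsy, and examine the spared lobe for arteriolar medial thickening.

Your submission should allow for deaths from acute right ventricular failure and acknowledge that silk provokes foreign-body inflammation. Experience is limited and 15 cm is not proven optimal, so check plug position and pressure in your first animals before committing the rest.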